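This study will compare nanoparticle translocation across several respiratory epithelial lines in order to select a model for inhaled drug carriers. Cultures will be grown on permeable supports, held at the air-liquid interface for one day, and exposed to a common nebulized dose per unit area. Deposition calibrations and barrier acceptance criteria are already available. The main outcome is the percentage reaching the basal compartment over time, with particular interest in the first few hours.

The natural first analysis would rank the lines by early basal percentage and treat that order as a property of the cells. However, lines can develop surface liquid layers that differ severalfold in thickness. A common dose then produces unequal concentrations and path lengths, so our analysis will center on measuring this liquid and the particles remaining in it.

First, each line will have roughly ten supports dedicated to depth measurement and spared any assay that wets the surface. Medium removal will be standardized and timed.

Second, at the moment of dosing, their liquid will be drawn off without rinsing and its volume measured. Thickness in µm is 10 × volume in µL / area in cm². We will tabulate means and standard deviations, entering an upper bound wherever the layer falls below the pipetting limit of about 10 µm.

Third, the measured thickness of nebulized liquid will be added. Initial concentration in µg/mL, calculated as 10 × dose in ng/cm² / combined thickness in µm, will accompany every transport curve.

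Fourth, preliminary runs at several doses will locate one that gives measurable basal signal while the percentage crossing remains dose-independent in all lines.

Fifth, supports will be washed underneath and moved to clean plates immediately after exposure, so that bypassing aerosol is not counted.

Sixth, early and late harvests will keep surface material, recovered in two rinses, apart from cells and basal medium. Totals will be compared with empty-well deposition, allowing that a fifth or so may go unrecovered.

Seventh, any thick-layered line showing extended surface retention and eventual catch-up will be retested at matched depth, with barrier integrity verified again. This test is needed because the causal role of depth remains unproven and there is no accepted numerical adjustment. If depths are similar from the outset, the early ranking can be read with more confidence.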